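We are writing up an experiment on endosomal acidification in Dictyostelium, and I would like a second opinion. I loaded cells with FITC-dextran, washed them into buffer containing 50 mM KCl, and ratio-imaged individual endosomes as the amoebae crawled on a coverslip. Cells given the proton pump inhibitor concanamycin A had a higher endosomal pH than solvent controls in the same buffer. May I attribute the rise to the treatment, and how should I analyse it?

Dismissing this rise as a KCl artefact would be a mistake. Salt above roughly 25 mM can clump and alkalinize vesicles during cold isolation, sometimes beyond rescue by ATP, so that work uses low-salt HEPES/Tris with 210 mM sucrose. That effect varies between labs and needs checking if you ever isolate them. Your endosomes remained inside crawling cells, surrounded by cytosol. Keep your buffer, convert the ratios with your calibration curve, and compare treated and control means across independent cultures. Report a consistent rise as an effect of the inhibitor.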